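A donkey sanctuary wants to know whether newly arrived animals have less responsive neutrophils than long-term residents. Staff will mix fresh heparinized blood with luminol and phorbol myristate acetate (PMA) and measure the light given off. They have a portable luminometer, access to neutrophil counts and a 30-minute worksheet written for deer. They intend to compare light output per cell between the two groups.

Each reading reflects the rate of oxidant production at that moment, and the time this rate takes to peak varies with species and conditions.

Write the signal as L(t) = N × r(t), where N is the neutrophil count and r is output per cell. Dividing by N recovers r, but only until the stopping time T. If r is still increasing, the observed maximum is simply r(T), which depends on speed as well as strength. Two equally strong responses then look unequal merely because one is slower, and both areas are underestimated.

It follows that T must comfortably exceed the peak time. Deer peak at 10–15 minutes, but horse whole blood, with about 0.9 µM PMA at 37.5 °C, peaks around 50–60 minutes. That estimate rests on limited evidence and may not transfer to donkeys, yet it makes the deer worksheet unsafe.

Therefore, pilot a few donkeys, reading every 5 minutes for at least 90 minutes. Lengthen T if any maximum lies among the final readings, and compare groups only over a window in which the curves turn downward.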